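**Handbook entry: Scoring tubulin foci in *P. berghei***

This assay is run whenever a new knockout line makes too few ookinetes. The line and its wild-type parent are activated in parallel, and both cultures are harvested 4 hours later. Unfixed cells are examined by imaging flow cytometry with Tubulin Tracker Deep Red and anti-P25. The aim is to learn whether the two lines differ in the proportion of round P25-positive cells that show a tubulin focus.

Use ordinary direct staining. Dye entry becomes a problem in intact 24-hour ookinetes, which give almost no signal and need 2 minutes in 250 µg/mL lysophosphatidylcholine, followed by a wash, for even some to label. These samples are taken at 4 hours, when cells label unaided, so that treatment is unnecessary.

1. Supplement PBS with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. This buffer supports unfixed cells during handling.
2. Harvest the knockout and parent side by side into that buffer, so that differences in timing do not masquerade as a phenotype.
3. Add Tubulin Tracker at 1:2000 with Cy3-conjugated anti-P25, and leave for 45 minutes at room temperature. The dye shows microtubules, while the antibody identifies activated females and zygotes.
4. Resuspend in Dulbecco's PBS without calcium or magnesium and pass through 40 µm mesh. This removes aggregates that could block the instrument.
5. Acquire the parent first and confirm that discrete foci are visible. Results with this probe vary among labs, so this control establishes that it works in your hands. Keep the same settings for the knockout.
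6. Gate on P25, followed by circularity and aspect ratio. Leave tubulin out of the gating, because selecting on it would discard the cells that lack a focus.
7. Divide the number of gated cells with a focus by the total gated for each line. Describe them as females or zygotes, because these gates cannot tell whether fertilization occurred.
8. Follow up any apparent defect with fixed-cell immunofluorescence or electron microscopy, which shows the structure independently of live dye uptake.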